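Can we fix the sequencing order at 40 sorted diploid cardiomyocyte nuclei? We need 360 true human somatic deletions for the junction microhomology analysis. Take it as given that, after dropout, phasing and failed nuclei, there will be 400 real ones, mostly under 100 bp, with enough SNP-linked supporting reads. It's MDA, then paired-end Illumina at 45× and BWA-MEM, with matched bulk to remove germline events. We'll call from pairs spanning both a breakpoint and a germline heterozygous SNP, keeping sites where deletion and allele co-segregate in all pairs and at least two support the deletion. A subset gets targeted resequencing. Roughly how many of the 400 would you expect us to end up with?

Getting 360 from 400 requires the caller to retain 90%. Dropout, phasing and read support are already accounted for, so the two-pair minimum should cost little, and matched bulk should seldom remove a true somatic event. MDA chimeras mainly threaten specificity. The remaining threat to yield is the demand that every pair co-segregate.

A read that crosses a deletion junction near its end often has too little sequence beyond it for BWA-MEM to open a gap. It may be clipped or aligned straight through as reference. Its pair still carries the SNP allele of the deleted haplotype, so if it is scored as lacking the deletion, it vetoes a real site. Microhomology makes this worse, because a read ending within the repeated sequence matches both alleles perfectly. You would therefore risk preferentially losing the very junctions you want to study.

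The loss grows with depth. For illustration, if 5% of pairs from the deleted haplotype are misread as reference, a site with ten such pairs survives about 60% of the time, and one with twenty about 36%. That leaves roughly 145 to 240 deletions. The true error rate is unknown, but retaining 90% at ten pairs requires it to be about 1% or less. Resequencing accepted calls would not reveal the rejected ones, and adding nuclei would preserve the bias.

As written, I would plan on something like half of the 400, with wide uncertainty, so do not fix the order yet. Change the caller to realign pairs against both reference and deletion haplotypes, counting only those that distinguish them beyond the microhomology. Then measure retention of known germline heterozygous deletions, with comparable sizes and microhomology and adequate linked coverage, in the first few nuclei. If it is comfortably above 90%, confirm 40. Otherwise, scale the order to the measured retention, which would mean at least 45 nuclei at 80%.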